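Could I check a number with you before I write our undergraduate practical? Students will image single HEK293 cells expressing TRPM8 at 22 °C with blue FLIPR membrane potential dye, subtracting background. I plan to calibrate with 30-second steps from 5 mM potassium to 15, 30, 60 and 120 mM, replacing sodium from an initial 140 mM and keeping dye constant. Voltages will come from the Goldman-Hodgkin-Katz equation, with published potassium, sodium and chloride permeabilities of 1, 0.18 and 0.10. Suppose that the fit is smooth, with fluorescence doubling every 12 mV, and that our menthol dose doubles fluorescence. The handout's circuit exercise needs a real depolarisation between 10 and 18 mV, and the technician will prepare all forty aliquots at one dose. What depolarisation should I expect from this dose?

Your fit says 12 mV, but its voltages are calculated, so it needs checking against what the dye can do.

The dye is understood to be a singly charged anion that enters as cells depolarise. At equilibrium at 22 °C, its internal concentration doubles every 25.4 × ln 2 = 17.6 mV. If fluorescence follows concentration, doubling every 12 mV is too steep.

Could the optics explain that? Incomplete equilibration in 30 seconds, saturated binding and residual background would all flatten the response. Oversubtracting background could steepen it, but would tend to bend the logarithmic plot. Dye concentration is constant, so the voltage axis is the main suspect.

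Assuming 30 mM internal chloride, your GHK numerator rises from 5 + 0.18 × 140 + 3 = 33.2 to 120 + 0.18 × 25 + 3 = 127.5. That spans 25.4 × ln(127.5/33.2) = 34 mV, or 34/12 = 2.85 doublings, for which the dye needs at least 2.85 × 17.6 = 50 mV.

Your cells may therefore be more potassium-selective than those permeabilities imply, and TRPM8, partly active at 22 °C, may change the ratios between steps. A smooth fit would reveal neither. A perfectly potassium-selective membrane would span 25.4 × ln(120/5) = 81 mV, giving a rough upper limit of 81/2.85 = 28 mV per doubling.

I would expect about 20 mV, plausibly 18 to 28, so this dose probably overshoots your window. I am fairly confident that 12 mV is too low, but less sure of the exact value.

Before the forty aliquots are made, titrate menthol down to about a 1.55-fold rise. That is log₂(1.55) = 0.63 doublings, corresponding to between 0.63 × 17.6 = 11 mV and 0.63 × 28 = 18 mV. If possible, confirm that dose by current clamp in a few cells.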